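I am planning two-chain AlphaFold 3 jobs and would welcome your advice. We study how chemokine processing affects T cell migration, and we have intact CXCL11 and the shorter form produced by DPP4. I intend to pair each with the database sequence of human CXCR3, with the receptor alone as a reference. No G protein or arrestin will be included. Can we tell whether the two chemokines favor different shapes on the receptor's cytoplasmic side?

Shorten CXCR3 to just beyond helix 8 in the input, and base your comparison on those predictions. A chemokine binds from outside the cell, leaving the intracellular cavity free for the predictor to fill with the receptor's own tail. That can favor an opening you would mistakenly credit to the chemokine. Disregarding the tail for its low pLDDT, or deleting it from finished models, cannot undo the effect.

1. Run the complete receptor as a diagnostic. Score tail insertion in each condition and see whether those models are wider. There is no established rate to rely on.
2. Choose one boundary from receptor structures and the point where confidence drops. Make sure helix 8 stays helical, and try a second boundary nearby.
3. Set up each chemokine separately, without its signal peptide and with its exact processed start. Record whether its N-terminus, or the receptor's, occupies the ligand pocket.
4. Collect five models from each of 20 seeds for every condition.
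5. Take two cytoplasmic Cα distances, such as generic positions 3.50 to 6.36 and 5.58 to 8.47, and two spanning the ligand pocket. Make a two-dimensional histogram for each pair, with experimental active and inactive chemokine receptors as landmarks.
6. Overlay the complete and shortened ensembles. An opening that vanishes was probably driven by the tail. One that stays could reflect chemokine docking or the predictor's training, so consult your receptor-only reference.
7. Contrast the two chemokines on the shortened receptor, then test any difference with G protein and arrestin recruitment assays. Model counts do not tell you how long a real receptor spends in each state.

If you later model arrestin binding to phosphorylated CXCR3, restore the receptor's tail and remove arrestin's autoinhibitory C-terminus, which can cover the site that the tail needs.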